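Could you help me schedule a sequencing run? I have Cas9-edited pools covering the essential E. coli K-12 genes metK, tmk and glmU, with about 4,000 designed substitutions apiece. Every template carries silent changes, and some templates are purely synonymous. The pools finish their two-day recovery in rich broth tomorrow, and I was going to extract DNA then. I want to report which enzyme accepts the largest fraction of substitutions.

Grow the pools for about 15 more generations, and score them at a shared time when variant loss has levelled off in all three. Inactive variants can survive two days of recovery, and some genes shed them more slowly than others. Tomorrow's apparent winner could simply be the slowest to clear.

1. Take tomorrow's sample anyway. The fraction of synonymous designs detected tells you how complete the editing was.
2. Expand overnight and harvest generation zero.
3. Run three flasks per library, diluting before OD600 exceeds 0.5. At 1,000 edited cells per variant, you need about four million edited cells per transfer, and many more in total if most are unedited.
4. Keep a running sum of log2(final OD/starting OD). Harvest at 5 and 15 generations, and preferably at 10 so that you can see a plateau.
5. Sequence to comparable depth per variant, and graph the proportion of edits with fewer than roughly ten reads against generations. Extend the experiment if any gene's line is still rising. Fifteen is supported by only a few genes in rich medium, so trust your graph over that number.
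6. At the common endpoint, calculate tolerance as substitutions present divided by substitutions designed. Accept a read only if it includes the matching silent changes, which screens out sequencing errors. State the drop from tomorrow's estimate.
7. Look for viable variants being outgrown. Where there are at least five initial reads, regress log frequency on generations, using inverse Poisson variance as the weight, and subtract the modal slope. Label steeply declining survivors as impaired or still dropping out.
8. Confirm that changes at known catalytic residues are depleted and that a separately constructed library gives similar calls. Remake surprising survivors as single strains before claiming that they work.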